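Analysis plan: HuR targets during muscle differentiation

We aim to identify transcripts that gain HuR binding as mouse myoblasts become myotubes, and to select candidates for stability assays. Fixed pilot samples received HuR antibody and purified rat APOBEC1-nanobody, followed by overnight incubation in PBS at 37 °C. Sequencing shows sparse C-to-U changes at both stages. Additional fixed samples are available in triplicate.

Most analysts would start by comparing edit rates between stages. Here that could rank noise, because PBS contains well over the roughly 75 mM NaCl at which the purified enzyme can lose Sanger-detectable activity. Sparse edits cannot establish sparse binding.

Experience varies across labs, so we will first test our preparation on a control RNA at 20, 50, 75 and 150 mM final NaCl, counting salt from the protein stock. We expect roughly 25% editing at good sites in the lowest condition.

If inhibition is confirmed, we will replace the pilot data. Fusion, titrated around 1 µg/mL, will be bound and washed in ice-cold PBS to hold editing off. Two cold low-salt rinses will precede overnight editing at 37 °C in the same buffer: 20 mM Tris pH 7.5, 20 mM NaCl, 5 mM DTT and RNase inhibitor.

For each stage, we will retain clusters present in all three replicates, subtract buffer-only clusters and require U-rich motif enrichment over a no-primary control. Only then will we compare stages, accounting for coverage, and choose candidates.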